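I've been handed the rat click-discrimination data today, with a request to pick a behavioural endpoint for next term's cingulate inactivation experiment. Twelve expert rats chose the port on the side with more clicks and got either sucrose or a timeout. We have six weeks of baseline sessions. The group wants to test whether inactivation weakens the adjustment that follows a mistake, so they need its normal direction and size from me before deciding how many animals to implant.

Before anything else, I need to separate engaged from disengaged trials with a latent-state model. A rat that stops listening and camps at one port piles up errors, each followed by the same choice. Experts make few other errors, so pooling could show repetition where the listening rat switches. We would then size the experiment around an effect with the wrong sign. Cutting session tails would miss any episode the rat recovers from.

I'll fit a GLM-HMM, giving each hidden state its own logistic dependence on click difference and bias. I'll restart it several times and compare one to four states by held-out session likelihood, allowing for camping on either side. Steep psychometric curves and few easy mistakes will define engagement. Trials get assigned at a posterior of 0.8, with 0.7 and 0.9 as checks.

Next come the predictors, built within sessions before any splitting. For lag k, win_k is the choice (right +1, left −1) if rewarded and zero otherwise, and err_k is its counterpart for mistakes. Per rat, over seven lags, I'll fit:

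logit P(right) = session bias + click terms + Σ(a_k·win_k + b_k·err_k).

Engaged b_1 is my candidate endpoint, with negative values meaning switching. I'll tabulate engaged, disengaged and pooled weights with intervals across rats and error counts. The supply of engaged errors will limit our precision.

I also want two plots, before and after splitting: error weight against lag, and repeat probability against consecutive errors. A positive plateau in the first or a climb in the second suggests contamination. If neither appears and one state predicts just as well, I can pool.

Could discarding repetitive runs create switching by itself? It could, so I'll put simulated rats with state changes but no history effects through everything and compare our weights with theirs. The reversal is only supported in one task, and I mustn't tune states until it appears.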